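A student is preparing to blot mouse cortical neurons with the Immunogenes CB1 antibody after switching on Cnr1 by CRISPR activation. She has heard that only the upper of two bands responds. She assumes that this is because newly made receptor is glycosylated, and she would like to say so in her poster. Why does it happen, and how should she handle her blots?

**What should she expect?** The faint 45 kDa band rises roughly two- to fivefold. The dominant 33 kDa band does not clearly change, so alone it suggests failure.

**Is glycosylation the reason?** The reason is unknown. Glycosylation and splicing are both possibilities. Cross-reaction is less likely, on thin knockout evidence.

**What should she do?** Since labs disagree, she should check her own samples, measuring each band within its linear range, normalizing to actin and dividing by that band's control mean. Her poster should give both fold changes and leave the cause open.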